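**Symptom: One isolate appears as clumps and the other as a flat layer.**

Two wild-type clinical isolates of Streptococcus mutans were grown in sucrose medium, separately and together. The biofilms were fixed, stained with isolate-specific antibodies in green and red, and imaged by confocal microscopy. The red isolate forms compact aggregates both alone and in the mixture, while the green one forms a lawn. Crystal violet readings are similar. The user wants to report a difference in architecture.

**Interpretation:** Clumping in one color is suspect when cells grow with a reporter construct, which can alter one isolate's architecture and spare another's. That situation calls for building and imaging each isolate with both reporters. Here, wild-type cells received their colors after fixation, so the labels cannot have shaped their growth.

**Action:** Report the difference. Measure coverage, aggregate size and thickness across independent cultures as usual, and compare each isolate in the mixture with itself grown alone. Similar crystal violet readings are no contradiction, because equal biomass can be arranged differently.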